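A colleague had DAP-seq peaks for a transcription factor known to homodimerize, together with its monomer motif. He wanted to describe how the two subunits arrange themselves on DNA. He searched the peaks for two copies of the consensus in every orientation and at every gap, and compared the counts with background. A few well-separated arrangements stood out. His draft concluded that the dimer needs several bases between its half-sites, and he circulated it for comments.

The enriched arrangements can stay, but the claimed need for a spacer is unsupported. At gaps of about 0–1 bp, one half-site can lose its resemblance to the monomer motif. His search could therefore miss even the most frequent dimeric site, and permitting one mismatch would probably not recover it.

He should mark tight spacings as unresolved and learn whole-site matrices with neither half constrained. The demonstrated route is high-throughput SELEX with full-length protein and long random inserts, building each matrix from an enriched seed and its single-mismatch neighbors. Peaks alone usually undersample such long motifs.

Next, he should scan at p = 0.00001 and divide hits in peaks by hits in shuffled peaks. If a matrix has an altered half, he should change that half's informative bases and rescan. Hits should drop severalfold, or the normal half may explain the enrichment. Better precision–recall performance than the monomer alone and a gel shift against a single-site probe would complete the case.

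The evidence for drastic alteration rests on one well-validated plant MYB, so his protein needs its own test.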